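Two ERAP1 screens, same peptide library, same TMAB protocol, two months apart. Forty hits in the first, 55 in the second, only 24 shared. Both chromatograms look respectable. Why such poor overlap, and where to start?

My best bet is that many hits sit near your cutoff, where ordinary noise moves them on and off the list. You recovered 60% of the first screen's hits, which can happen even when the measurements agree quite well. Start by reprocessing both screens with identical settings and plotting their log2 enzyme/control ratios against each other, marking the 47 unshared hits.

If those cluster near the cutoff on a common diagonal, thresholding is the explanation. Analyze the screens together, with screen as a batch factor, and rank by effect size and confidence interval.

If the second screen shows consistently greater depletion, it probably had more effective digestion, which would also explain its longer list. Compare enzyme lot, allotype, concentration and incubation time. Next time, match enzyme by activity on Leu-AMC and a known peptide substrate. Judge hits by parent loss, since intermediates can rise and then fall as ERAP1 keeps trimming.

If unshared hits have no measurement in the other screen, suspect inconsistent selection for MS/MS. Extract their MS1 peak sets by accurate mass and aligned retention time, and keep missing values distinct from negatives. If they really have vanished from the control channel, look for library oxidation or loss of hydrophobic peptides, and use a fresh aliquot.

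If unshared hits disproportionately contain Tyr, His or Cys, suspect TMAB impurities, which can deplete these peptides unequally between tags and mimic or hide trimming. Search for Tyr/His iodination (+125.897 and +251.793 Da) and Cys cyanylation (+24.995 Da). By default, exclude all peptides with these residues, even unmodified forms, and recalculate the overlap. Treat them as untested unless identical aliquots labeled with each tag give equal channels and negligible side products.

If ratios are offset even for nonsubstrates, check mixing and labeling, since a respectable chromatogram says little about either. Normalizing to nonsubstrates corrects unequal mixing, but not residue-specific losses. Unlabeled or partly labeled peptides point to low labeling pH or hydrolyzed TMAB reagent, so check the pH and make fresh solutions from dry stock.

Should the plot leave things unclear, retest about six shared hits, six unique to each screen and a few nonhits. Run a short time course in triplicate, with swapped labels and a no-enzyme control. Assay any stubborn disagreements individually without labels, because library peptides compete for ERAP1. Meanwhile, the shared hits without Tyr, His or Cys are your safest candidates for follow-up.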